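It would be easy to conclude that a wheat marker lies toward the centromere because a line missing the chromosome's end still has it. But such a line can keep a scrap from near the tip, invisible under the microscope, and markers on that scrap get placed much too far inward.

My other reading concerns a fluorescent heme sensor. Its accepted baseline comes from laboratory yeast whose damaged Hap1 regulator leaves free heme unusually high. Judged against that, healthy strains seem starved of heme. Both times, a quirk of trusted material ends up reported as a fact about the subject.

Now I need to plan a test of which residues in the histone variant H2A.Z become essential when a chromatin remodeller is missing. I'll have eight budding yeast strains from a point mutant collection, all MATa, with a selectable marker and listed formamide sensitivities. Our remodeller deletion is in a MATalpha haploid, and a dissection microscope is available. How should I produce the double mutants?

I'd be relying on a catalogue for the state of eight genomes. Surplus chromosomes would be my version of the wheat scrap, and a background mutation affecting formamide growth would be my Hap1. The first could kill spores and make a residue look essential. The second could make me favour the wrong alleles. Comparing more collection strains, as one would in wheat, won't resolve it, because each carries a different substitution.

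I know that H3/H4 library strains may turn diploid and go on mating, yielding triploids with poor spore survival. Their phenotypes, even strong ones, can also evaporate or worsen when remade. That makes this collection worth checking, without showing it to be faulty.

I'll run flow cytometry beside known haploids and diploids before mating anything. Then I'll integrate each allele and a wild-type cassette into a fresh haploid, confirm sequence and ploidy, and freeze several independent isolates promptly. After retesting with and without formamide, I'll cross those isolates and count only defects that recur and segregate with the allele.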